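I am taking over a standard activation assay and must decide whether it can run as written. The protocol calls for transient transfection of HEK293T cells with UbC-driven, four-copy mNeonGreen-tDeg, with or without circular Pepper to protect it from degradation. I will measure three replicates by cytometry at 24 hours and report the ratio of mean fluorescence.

A transfected protein has to stay quiet until triggered, and that kind of design can fail through sheer abundance. Too much P2Y1 receptor, for example, recruits the signalling partner arrestin without any drug and hides the drug's effect.

The equivalent here would need reporter to be made faster than the cells remove it. That is probably what happens with EFS, which leaves Pepper-free cells bright and activation near twofold, making a good switch look poor.

But this protocol uses UbC. With this reporter, cell line and readout time, UbC lies inside the working window: controls are nearly dark and activation is about tenfold. Dropping to miniCMV would cost signal and give only about sixfold. I have no reason to alter the construct or dilute the DNA, so I will run the paired wells as written and calculate the ratio.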